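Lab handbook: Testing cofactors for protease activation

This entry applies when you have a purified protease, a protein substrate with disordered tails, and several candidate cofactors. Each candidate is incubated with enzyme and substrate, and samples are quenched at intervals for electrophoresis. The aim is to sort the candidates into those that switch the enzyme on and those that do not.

The usual western blot can miss activation, because substrate trimmed by about 2 kDa keeps most epitopes and can merge with the intact band.

1. Attach one dye at the tip of the preferentially cut tail, so even a trim dims the parent band. If unsure which tail, label each separately.
2. Remove free dye, which masks small products.
3. Run Tris-Tricine gels with the front retained, and scan before staining, because peptides are easily lost.
4. Count any product accumulating above no-cofactor and no-enzyme controls, since some activators mainly release one tiny peptide.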